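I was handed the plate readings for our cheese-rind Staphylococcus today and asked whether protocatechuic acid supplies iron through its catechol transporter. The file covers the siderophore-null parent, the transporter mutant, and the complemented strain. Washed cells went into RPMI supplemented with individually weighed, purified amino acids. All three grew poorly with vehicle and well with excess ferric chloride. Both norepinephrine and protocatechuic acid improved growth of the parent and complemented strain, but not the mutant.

Normally I would treat the vehicle wells as ligand-free, which can mislead when casamino acids bring in catechol-like iron carriers. In that case the parent can grow unaided while its transporter mutant starves. Here, though, the supplement was made from purified amino acids, so no hydrolysate is present, and the parent's poor vehicle growth agrees.

I will go ahead and subtract each strain's blank-corrected vehicle OD from its blank-corrected OD with compound. The benefit disappears with the deletion and returns with complementation, so I will report transporter-dependent iron delivery.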